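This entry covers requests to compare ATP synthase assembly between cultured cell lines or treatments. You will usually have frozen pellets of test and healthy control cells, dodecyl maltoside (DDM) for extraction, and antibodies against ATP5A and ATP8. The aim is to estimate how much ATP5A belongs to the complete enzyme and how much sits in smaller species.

Most people reach for blue-native PAGE, but its Coomassie G-250 can split F1 from Fo and make assembly look poorer than it is. Swapping detergents leaves that risk in place. Start with high-resolution clear-native PAGE.

1. Extract on ice for 15 minutes, initially at 1–2.5 g DDM per gram of protein, then clear by centrifugation. Match ratios so that solubilisation is comparable.
2. Add glycerol and Ponceau S for loading. Above all, exclude Coomassie from samples and buffers, because released F1 mimics a true intermediate.
3. Include 0.05% sodium deoxycholate and 0.02% DDM in the Tricine/bis-tris cathode buffer, since their mixed micelles provide the necessary charge.
4. Run a 3–12% gel at 4°C, retaining the front so that free subunits are counted.
5. Blot for ATP5A and divide holoenzyme signal (about 610 kDa) by total lane signal for a semi-quantitative estimate. Probe for ATP8 to confirm that this band contains Fo.
6. Compare one extract on both gel types, because the dye effect is variable and documented only qualitatively.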